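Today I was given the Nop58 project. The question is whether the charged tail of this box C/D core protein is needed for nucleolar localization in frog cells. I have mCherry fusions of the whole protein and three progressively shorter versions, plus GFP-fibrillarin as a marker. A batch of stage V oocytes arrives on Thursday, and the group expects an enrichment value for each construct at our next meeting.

Before touching the truncations, I must try full-length Nop58 in both embryos and oocytes, with fibrillarin alongside. Nop58 belongs to a stable core, and oocyte nucleoli are already built, so its places may be occupied by molecules that rarely leave. It could look diffuse there while its partner shines. Dyskerin behaves that way yet accumulates in embryos, though I cannot assume Nop58 will follow. I will inject fertilized eggs, image after gastrulation, and compare with Thursday's oocytes. The tail series goes only into a system where the whole protein is clearly enriched over the nucleoplasm.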